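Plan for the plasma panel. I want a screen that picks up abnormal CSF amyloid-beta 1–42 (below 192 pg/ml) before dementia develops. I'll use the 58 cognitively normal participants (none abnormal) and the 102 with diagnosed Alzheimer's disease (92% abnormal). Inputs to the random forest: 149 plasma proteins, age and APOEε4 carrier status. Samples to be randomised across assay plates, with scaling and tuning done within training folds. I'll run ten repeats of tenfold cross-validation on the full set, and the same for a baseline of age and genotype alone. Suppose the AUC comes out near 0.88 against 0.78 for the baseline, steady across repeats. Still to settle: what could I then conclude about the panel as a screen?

A random forest uses whatever separates the labels in its training data, and cross-validation estimates performance in people like those supplied. Here, about 94 participants are amyloid-abnormal, and every one has dementia. Of the roughly 66 with normal amyloid, 58 are cognitively normal. Amyloid status and diagnosis are therefore almost the same label.

Could the patients be making the task too easy? For that to be harmless, the proteins would have to track amyloid itself, and do so before symptoms. But dementia also brings changes in medication, weight, activity and general health, all of which can shift plasma proteins. A marker of diagnosis alone would catch all 94 positives and misclassify only eight negatives, giving an AUC of about 0.94. So 0.88 needs no amyloid signal at all. The gain over baseline could arise the same way, and plate randomisation and repeated folds do nothing to separate the two explanations.

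Nor can a subgroup analysis rescue it. There are no positives without dementia in whom to measure sensitivity, and eight amyloid-normal patients are too few for a convincing comparison within the dementia group.

Conclusion: the panel would add information for distinguishing diagnosed patients from controls, but its value as an early screen would be untested.

Change of plan: recruit cognitively normal or mildly impaired people with both normal and abnormal CSF, and compare the panel with age and genotype in that group.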